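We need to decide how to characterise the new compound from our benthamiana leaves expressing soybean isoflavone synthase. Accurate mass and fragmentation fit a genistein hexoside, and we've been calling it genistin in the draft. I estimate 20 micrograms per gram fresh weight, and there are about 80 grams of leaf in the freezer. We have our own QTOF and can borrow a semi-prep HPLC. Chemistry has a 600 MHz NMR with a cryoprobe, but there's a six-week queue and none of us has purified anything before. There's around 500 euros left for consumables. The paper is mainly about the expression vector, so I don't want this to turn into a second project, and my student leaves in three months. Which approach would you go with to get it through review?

I'd buy authentic genistin and confirm the match on your QTOF. That is normally enough for a vector paper. Your leaves contain only about 1.6 mg before losses, and a first purification plus the NMR queue could consume your student's remaining time.

- Order genistin, genistein and sophoricoside, the most relevant positional isomer. Small amounts should fit your budget. A host enzyme added the sugar, so it could be at position 7 (genistin) or 4′ (sophoricoside), and accurate mass and hexose loss won't tell you which.
- Run the standards, extract, empty vector control and extract spiked separately with a similar amount of each glucoside. Use a shallow C18 gradient and look for one symmetrical peak after spiking with the matching standard.
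- Compare MS/MS at identical collision energies, then repeat the separation with methanol replacing acetonitrile. Check that the two glucoside standards separate before calling your peak genistin.
- Quantify at least three biological replicates against genistin calibrated in control leaf extract, and put the chromatograms and mirrored spectra in one supplementary figure.

Check for malonylgenistin too, at m/z 519.113 in positive mode, because it breaks down to genistin during warm extraction and can distort your yield.

If neither standard matches, write "genistein hexoside" and confirm the genistein after hydrolysis, which still shows that your vector delivers active enzyme. Keep the remaining leaf frozen, and only pursue NMR, ideally with a chemistry collaborator, if a reviewer insists.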